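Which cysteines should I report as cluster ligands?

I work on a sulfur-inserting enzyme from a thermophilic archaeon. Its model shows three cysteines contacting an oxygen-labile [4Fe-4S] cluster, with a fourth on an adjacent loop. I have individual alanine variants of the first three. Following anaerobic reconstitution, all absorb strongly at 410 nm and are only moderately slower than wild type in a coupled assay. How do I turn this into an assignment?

You cannot assign or exclude any of them yet. Removing a real ligand can leave about two-thirds of the activity and an almost unchanged spectrum, probably because reconstitution fills a site that holds its cluster poorly in air or cells. The evidence for this is limited, but two additions will test it in your enzyme.

First, scan freshly purified proteins after equal time in air. Calculate (A410/A280 of variant) / (A410/A280 of wild type), and repeat after identical reconstitution and desalting. A value that starts well below one and then approaches one reveals a masked defect.

Second, make every pairwise double and the triple. Check folding and assay equal amounts within the linear range for enzyme and time. Ligands should show progressive losses. Use the reconstituted triple as your candidate cluster-free control.

Replace the loop cysteine both alone and with its neighboring candidate. A sharp additional drop in the pair suggests substitution, whereas a small one argues against it. Finally, confirm cluster type by EPR and iron and sulfide analysis.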